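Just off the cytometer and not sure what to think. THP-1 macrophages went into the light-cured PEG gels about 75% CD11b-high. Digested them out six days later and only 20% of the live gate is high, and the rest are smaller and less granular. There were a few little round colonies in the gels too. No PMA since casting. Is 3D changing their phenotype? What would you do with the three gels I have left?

The likeliest explanation is that monocyte-like THP-1 cells have outgrown your macrophages. Differentiated cells barely divide, so the colonies point to cells that never fully differentiated or reverted after PMA withdrawal. Your starting CD11b-low quarter would need only three to four doublings to reach 80%, and fewer if some macrophages died. Casting may have given them that head start, since plate-differentiated THP-1 can die in a light cure that monocytes tolerate. Digestion could add to this by losing large, sticky cells or clipping CD11b, but wouldn't explain colonies. I wouldn't claim a 3D effect yet.

First, use today's files to estimate absolute numbers per gel, if you recorded volumes or used counting beads. Steady CD11b-high numbers with a rising total suggest overgrowth, while a large fall suggests death, reversion or poor recovery as well.

I'd give one gel 10 µM EdU for about four hours, then fix it and stain it intact for EdU, CD11b and nuclei. EdU-positive, CD11b-dim colonies among large, bright single cells would confirm outgrowth. Ki-67 will do if you have no EdU. Use the second for intact live/dead imaging, to see whether the large cells are dying, though deaths at casting may no longer show. Digest the third for flow with counting beads, CD11b and CD14, and inspect the residue for trapped cells. Alongside it, run plated macrophages with and without the same enzyme treatment, and shorten or change the digest if their signal falls. Do this in the next day or two, before the colonies take over.

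For the next casting, try 48 to 72 hours of PMA at around 25 to 50 ng/mL, followed by a day's rest, and wash away loosely attached cells before harvesting. Sample on days 1, 3 and 6, keeping some of the same harvest in 2D without PMA. If those drift too, you don't need 3D to explain it. Also cast some undifferentiated cells, give them 200 nM PMA (about 123 ng/mL) in the gel for 72 hours, then wash. This spares macrophages the harvest and cure. The benefit varies between labs, so compare day 1 survival and later CD11b for both orders before switching.

Should colonies persist, shorten the experiment or maintain about 5 ng/mL PMA, accepting that it affects inflammatory readouts. For longer studies, primary monocyte-derived macrophages with M-CSF are the better choice, provided they survive your cure.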